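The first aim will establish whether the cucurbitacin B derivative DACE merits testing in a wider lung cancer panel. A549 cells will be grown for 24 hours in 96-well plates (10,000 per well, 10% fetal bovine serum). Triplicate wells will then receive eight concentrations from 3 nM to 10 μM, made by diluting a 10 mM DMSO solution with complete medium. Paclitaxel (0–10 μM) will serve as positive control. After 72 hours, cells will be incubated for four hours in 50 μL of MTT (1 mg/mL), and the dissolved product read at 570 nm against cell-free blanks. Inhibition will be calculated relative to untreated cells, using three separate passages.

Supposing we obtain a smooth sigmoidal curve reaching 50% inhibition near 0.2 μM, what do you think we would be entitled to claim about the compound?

The obvious reading is that DACE inhibits A549 growth at submicromolar concentrations. Because the comparison is with untreated cells, any effect of DMSO would be credited to the compound. However, reaching 0.2 μM from a 10 mM stock is a 50,000-fold dilution, leaving 0.002% DMSO. Even the top dose contains only 0.1%, which A549 cells tolerate well, so the solvent cannot plausibly produce this curve or appreciably shift its midpoint. The straightforward reading holds. You could claim that DACE reduces viable A549 cell mass, as measured by MTT, with a 72-hour IC50 near 0.2 μM, which justifies testing it in the wider panel.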